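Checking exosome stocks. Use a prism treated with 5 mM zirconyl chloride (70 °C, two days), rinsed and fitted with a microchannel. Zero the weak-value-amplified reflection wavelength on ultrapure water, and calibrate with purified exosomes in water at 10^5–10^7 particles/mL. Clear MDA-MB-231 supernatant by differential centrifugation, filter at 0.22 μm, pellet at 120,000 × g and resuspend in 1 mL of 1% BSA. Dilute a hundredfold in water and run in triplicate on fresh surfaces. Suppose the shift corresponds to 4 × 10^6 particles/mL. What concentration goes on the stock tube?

Zirconium on the prism binds phosphate groups in exosome membranes, and the captured material raises the refractive index near the surface, shifting the reflected wavelength. Weak-value amplification makes tiny changes readable, but it does not identify their cause. Dissolved or adsorbed protein also produces a shift, so the calibration transfers only if the sample's background is comparable to that of the standards.

Could free protein matter after this preparation? Pelleting removes much of the protein from the medium, but resuspension adds back BSA at 10 mg/mL. A hundredfold dilution leaves 100 µg/mL, which is absent from both the water zero and the standards. By comparison, 4 × 10^6 vesicles about 100 nm across weigh roughly 2 ng, so albumin would outweigh the apparent exosomes by tens of thousands to one.

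At a refractive increment of about 0.18 mL/g, that BSA raises the bulk index by roughly 2 × 10^-5, which is substantial for a sensor this sensitive. Albumin also adsorbs to zirconium oxide surfaces, adding signal and potentially blocking vesicle capture. A water rinse would remove the bulk contribution but would not reliably remove the adsorbed layer. Triplicates on fresh surfaces would all share the error.

No concentration should go on the tube from this run. The arithmetic gives 4 × 10^8 particles/mL, but BSA could account for much or all of the shift.

I'll prepare a pellet without BSA, or remove it from an aliquot by size-exclusion chromatography and allow for recovery, then measure against standards and a zero in the same diluent. Exosome-free 1% BSA, taken through the same cleanup and dilution, will show whether any background remains. Until then, the label will read “in 1% BSA, concentration not determined.”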